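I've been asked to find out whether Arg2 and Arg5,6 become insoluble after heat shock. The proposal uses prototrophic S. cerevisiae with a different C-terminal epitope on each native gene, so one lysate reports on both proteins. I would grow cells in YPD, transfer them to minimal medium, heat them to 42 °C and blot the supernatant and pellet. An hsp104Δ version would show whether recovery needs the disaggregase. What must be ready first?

My unheated sample has to represent healthy cells, and this strain might not provide that. There is a prototrophic background in which these two tags together create an arginine requirement, while each by itself leaves plate growth normal. I'd miss that in YPD, then mistake heat plus starvation for heat alone.

Nor can the parent vouch for hsp104Δ. Deleting another gene, SAM5, lets this pair grow but makes tagged Arg7 plus Arg5,6 fail, so each genotype needs its own test.

To use both tags, I'd need two independent, verified isolates per genotype, alongside matching untagged cells and both single-tagged strains. I'd wash them, adjust to OD600 0.5 and spot 3 μL of tenfold dilutions on minimal plates with and without 1 mM arginine. Either isolate falling behind on the unsupplemented plate would put the pair on hold.

But do I need one lysate? Each protein's pellet fraction is calculated against its own total, so I don't. I'll build separate single-tagged strains in both genotypes and heat them side by side.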